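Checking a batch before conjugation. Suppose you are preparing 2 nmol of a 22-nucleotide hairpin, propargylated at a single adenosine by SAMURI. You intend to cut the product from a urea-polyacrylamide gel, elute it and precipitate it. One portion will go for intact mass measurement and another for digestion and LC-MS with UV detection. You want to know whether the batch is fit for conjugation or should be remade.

If the purified hairpin reads +28 Da, do not discard it. That is the expected shift for short N3-propargylated RNA after denaturing gel purification, and this form still undergoes click chemistry. The familiar +38 Da applies directly after the one-hour reaction. Measure a crude aliquot then, with an unmodified control, so you can compare the two stages. The drop most likely reflects hydrolytic ring opening and loss of a formyl group.

If the digest seems empty at m/z 306.12, extract 296.13. An unchanged 260 nm trace is no evidence of failure either, as the product elutes with guanosine.

If an aliquot has been stored, search for +38, +28 and possibly +56 Da, even if it never touched a gel. Whether conversion needs the workup or only time has not been settled.

To judge the batch, incubate 10 μM RNA with 500 μM CuBr, 1 mM TBTA and 1 mm biotin azide in water/DMSO/tert-butanol (5:3:1) at 37 °C for 1 hour. Run unclicked product alongside, because modification itself alters migration. Release the batch for conjugation if clicking shifts the band.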